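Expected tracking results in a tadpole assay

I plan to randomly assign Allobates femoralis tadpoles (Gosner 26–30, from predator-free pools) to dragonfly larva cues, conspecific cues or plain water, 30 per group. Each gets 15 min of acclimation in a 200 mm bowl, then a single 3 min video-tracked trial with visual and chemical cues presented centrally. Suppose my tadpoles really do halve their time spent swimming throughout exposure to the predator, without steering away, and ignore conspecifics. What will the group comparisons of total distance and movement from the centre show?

Total distance is time spent swimming multiplied by speed while swimming. If predator cues halve the first and leave the second about the same, path length will also be roughly halved. The response lasts throughout exposure, so the three-minute total will not dilute it. With 30 animals per group, this should usually be detectable: as a rough example, a standard deviation of 60% of the control mean would give nearly 90% power for that comparison.

Movement from the centre depends on direction and starting position. Could reduced swimming alone create a difference? It could if you released the tadpoles centrally as recording began, because active controls would spread outward faster. Yours have had 15 minutes to distribute themselves around a small bowl, however, and random assignment gives the groups comparable starting positions. Without steering, inward and outward movements should then roughly balance in every group. Swimming less may make individual changes in position smaller, but it will not shift their average outward or inward.

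You should therefore see the predator group travel about half as far as either the conspecific or plain-water group, with those two resembling each other. Mean net movement from the centre should be near zero in all three, with no systematic group difference.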